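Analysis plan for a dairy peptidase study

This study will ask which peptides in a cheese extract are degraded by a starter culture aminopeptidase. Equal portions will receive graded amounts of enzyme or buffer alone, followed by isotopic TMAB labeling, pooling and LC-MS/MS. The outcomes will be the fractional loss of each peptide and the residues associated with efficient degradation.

Conventional scoring treats any reduced intensity as degradation, which risks false substrates. In laboratory experience with carboxypeptidase D and tryptic libraries, TMAB channels for Cys-, Tyr- or His-containing peptides differ without relation to dose. Cheese extracts might share this behavior, so we will alternate tags between replicates as a check and omit these peptides in every form, including unmodified. This precaution is feasible, but its advantage over unfiltered scoring is unproven. We will calculate 1 − (enzyme intensity / buffer intensity) for the remainder, give the number omitted, and declare preferences for these residues untested.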